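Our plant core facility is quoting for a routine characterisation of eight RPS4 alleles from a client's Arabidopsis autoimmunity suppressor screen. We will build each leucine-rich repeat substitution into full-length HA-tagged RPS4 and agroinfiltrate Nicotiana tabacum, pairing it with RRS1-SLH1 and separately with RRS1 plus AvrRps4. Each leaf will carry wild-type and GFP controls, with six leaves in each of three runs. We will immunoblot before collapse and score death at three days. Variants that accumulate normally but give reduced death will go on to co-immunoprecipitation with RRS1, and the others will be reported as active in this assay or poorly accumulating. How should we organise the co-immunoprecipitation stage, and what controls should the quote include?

The main difficulty at this stage is that your wild-type reference will be dying while the variants stay healthy. With death visible by three days, tissue harvested at around two may already be losing protein, and a severalfold difference in recovery could be mistaken for altered association. Pairing RPS4 with ordinary RRS1 without effector should largely avoid this, because that complex forms before activation and RRS1 restrains the death that overexpressed RPS4 can cause alone.

Poor expression is already handled by your immunoblots, and eighteen leaves with internal controls should be ample for identifying clear losses of activity. Stickiness is a more realistic risk, since a substitution that disturbs the repeats could leave a protein that accumulates normally but clings to beads. A wild-type negative control would not reveal that, so each variant needs its own.

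I would also expect many variants to remain positive. RPS4 and RRS1 make contact through several domains, including their TIR domains, and one altered repeat may barely affect recovery at overexpression levels. Co-immunoprecipitation can reasonably detect a severalfold loss, but a 20 or 30% change is within ordinary blot variation. Retained association would therefore not show that the complex is correctly arranged or able to activate.

The workload is modest. If all eight qualify, those variants plus wild type, each with a test and a negative pull-down, make eighteen samples per run, or fifty-four over three runs.

Quote per qualifying variant for three independent experiments, co-expressing RPS4-HA with FLAG-tagged RRS1 without AvrRps4 and harvesting intact tissue at about 48 hours. Pull down with anti-FLAG and blot inputs and eluates for both tags, with wild-type RPS4 on every gel. Include a parallel FLAG-GFP pull-down for each RPS4 construct. Report HA recovery relative to input and captured RRS1, describing association with resting RRS1 as retained, reduced or undetectable.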